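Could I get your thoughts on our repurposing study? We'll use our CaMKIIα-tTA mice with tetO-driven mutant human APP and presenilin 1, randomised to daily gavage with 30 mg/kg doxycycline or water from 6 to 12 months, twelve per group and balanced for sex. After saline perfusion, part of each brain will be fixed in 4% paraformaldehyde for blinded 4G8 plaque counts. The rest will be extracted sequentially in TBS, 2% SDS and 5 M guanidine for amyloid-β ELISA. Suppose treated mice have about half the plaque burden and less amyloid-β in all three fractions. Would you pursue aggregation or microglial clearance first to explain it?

Testing a drug by plaque burden assumes that both arms keep producing the same amount of APP. That is reasonable in models with constitutive promoters, but yours is a Tet-Off system. Doxycycline binds tTA and stops it activating tetO, so your treatment is also the switch that turns down mutant APP and presenilin 1.

Could the dose be too low to matter? Roughly, 30 mg/kg daily matches the intake from chow containing 200 mg/kg, a standard regimen for suppressing these transgenes in brain. Daily gavage gives more fluctuating exposure, but substantial suppression is still likely. Existing plaques would largely persist while controls kept depositing for six months, which could easily produce a twofold difference and less amyloid-β in all three fractions.

I would pursue neither mechanism first, because the likeliest explanation is reduced production through transgene suppression. Check human APP and C99 by blotting your SDS extracts, and measure transgene mRNA if you have tissue, ideally collected while dosing continues. If the study hasn't started, move it to a model without tetracycline control, such as APPswe/PS1dE9 or an APP knock-in. Aggregation and microglial clearance become worth pursuing if the benefit persists there with APP expression unchanged.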